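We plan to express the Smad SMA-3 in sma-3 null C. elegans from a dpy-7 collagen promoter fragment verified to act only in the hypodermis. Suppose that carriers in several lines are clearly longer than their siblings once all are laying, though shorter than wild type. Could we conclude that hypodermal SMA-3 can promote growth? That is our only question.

Your driver keeps a cuticle gene's schedule, and a protein supplied at unsuitable times can look less effective than it is. Collagen promoters sometimes give no Smad rescue at all, possibly because they cycle with molts. Reports conflict, so anyone facing a negative should check it with elt-3 and with added pharyngeal expression.

You, however, are supposing a positive. Poor timing might well have reduced your gain, but it could not have created it, and your claim doesn't depend on its size. So yes, keep the construct and report that hypodermal SMA-3 is sufficient to increase length. That conclusion needs no second promoter.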